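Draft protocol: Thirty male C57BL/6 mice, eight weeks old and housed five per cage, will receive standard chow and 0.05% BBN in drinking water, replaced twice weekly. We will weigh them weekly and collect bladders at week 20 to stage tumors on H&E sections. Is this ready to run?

Comments: Collecting a single organ assumes that you know where disease will appear. That can fail when the expectation comes from one strain or sex and the experiment uses another. On this regimen and chow, most BALB/c females develop carcinoma of the renal pelvis or ureter by weeks 17–20, and few have bladder cancer. Their early deaths, probably from those tumors, look like toxicity if only bladders are sectioned.

That problem requires a susceptible host. Yours are C57BL/6 males, the established choice for bladder cancer, and upper tract tumors aren't expected in them over this period. Proceed as drafted.

1. Start 0.05% BBN with the planned chow and bottle changes.
2. Weigh weekly and apply your usual humane endpoints.
3. At week 20, fix the bladders in formalin, section them and stage the tumors.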